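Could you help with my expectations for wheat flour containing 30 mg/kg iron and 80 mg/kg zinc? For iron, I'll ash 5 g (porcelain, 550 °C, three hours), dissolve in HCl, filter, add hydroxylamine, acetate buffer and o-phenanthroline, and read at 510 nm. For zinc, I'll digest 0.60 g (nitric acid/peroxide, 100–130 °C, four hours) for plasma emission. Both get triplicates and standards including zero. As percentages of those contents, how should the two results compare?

Both methods destroy the flour's organic matter and bring the metal into acid solution, so both measure total metal, whether native or added. Ashing leaves iron in a mineral residue that HCl dissolves. Hydroxylamine then reduces it to iron(II), which forms the orange-red phenanthroline complex in acetate buffer. Nitric acid and peroxide release zinc directly into solution, and the plasma responds to it regardless of its original chemical form.

The step that might separate the results is ashing, since iron could be lost as a volatile chloride or held in the residue. However, flour contains little chloride, and 550 °C is mild enough that little iron should evaporate or fuse into the glaze. A pale ash warmed in HCl in the usual way gives up its iron well.

The amounts are comfortable too. Your 5 g portion contains 150 µg of iron. If the overall dilution were equivalent to 100 ml, that would be 1.5 mg/L, with an absorbance of roughly 0.3 in a 1 cm cell. Your 0.60 g portion contains 48 µg of zinc, or about 1 mg/L in 50 ml, far above the detection limit of plasma emission.

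Expect both results to be near 100% of their contents, around 30 mg/kg for iron and 80 mg/kg for zinc. As a rough guide, 90–105% would be ordinary for either, and a gap of a few percentage points would mean little.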